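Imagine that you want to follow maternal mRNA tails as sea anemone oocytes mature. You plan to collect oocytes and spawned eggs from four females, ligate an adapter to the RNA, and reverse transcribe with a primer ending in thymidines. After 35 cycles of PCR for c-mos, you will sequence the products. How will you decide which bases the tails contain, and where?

Most of you would plot the bases by position, then sequence deeper if something looked exciting. And something will, because these amplicons show uridine about as often as adenosine at the first tail position. But extra reads inherit every bias of their library. Change the method and the picture changes. Ribodepleted RNA-seq gives about a tenth as much uridine there, and direct RNA sequencing gives no enrichment at either end.

My bet is that the amplicon workflow exaggerates it, though I couldn't tell you at which step. I could lose that bet if the uridine sits on short-tailed molecules that the other methods rarely catch.

So prepare ribodepleted libraries from the same stages. Find reads running from the c-mos UTR into the tail, and check that boundary against the genome. At each position, divide the U count by the number of tails reaching that far. A few dozen reads will tell nearly half from a few percent. Even RNA-seq and direct sequencing can differ sharply on frequency, so neither gets the last word. Build your account of maturation only on features the methods share.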